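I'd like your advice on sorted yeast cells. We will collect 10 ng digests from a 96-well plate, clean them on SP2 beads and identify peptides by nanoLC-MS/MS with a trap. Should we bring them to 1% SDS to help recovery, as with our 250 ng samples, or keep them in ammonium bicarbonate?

Your first option improves one step by introducing something that the next must tolerate. Traces left behind can cost more signal than the treatment gains. Removing human cells from blood cultures, for example, can yield DNA that ruins sequencing nanopores, probably through contaminants.

SDS could likewise make your yeast look poor in proteins. In plant digests, the manageable level drops from 5% at 250 ng to about 0.1% at 10 ng, where 1% sacrifices some three quarters of identifications. Incomplete removal is the likely reason.

Keep the bicarbonate, and protect recovery with 0.01–0.1% polyethylene glycol before the beads, using equal parts of sizes 200, 400, 600, 3000, 4000 and 8000. This can beat even unprocessed digest. To confirm it for yeast, test both concentrations in triplicate against additive-free SP2 and unprocessed clean digest.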